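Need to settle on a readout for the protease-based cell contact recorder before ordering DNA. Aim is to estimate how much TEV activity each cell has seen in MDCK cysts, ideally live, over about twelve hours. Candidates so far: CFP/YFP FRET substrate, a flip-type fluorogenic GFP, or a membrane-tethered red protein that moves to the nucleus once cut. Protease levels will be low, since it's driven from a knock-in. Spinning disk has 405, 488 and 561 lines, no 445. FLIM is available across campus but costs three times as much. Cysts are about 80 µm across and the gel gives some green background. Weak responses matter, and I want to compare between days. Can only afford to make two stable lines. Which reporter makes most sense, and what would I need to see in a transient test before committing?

I'd choose the membrane-tethered red reporter. It suits your 561 line, avoids the green background, and concentrates a small cleaved pool in the nucleus. Nuclear signal relative to total cell signal also compares well between days. CFP/YFP is a poor fit without 445, and weak responses barely shift its ratio. FlipGFP would be my fallback if segmentation proves impractical, but it needs time to mature and a red reference.

Use mScarlet-I with a strong NLS, tethered on the same membrane as your protease, and co-express H2B-BFP for segmentation. Keep glycine just after the cut (ENLYFQ/G) and follow it with a charged spacer of about ten residues, such as a FLAG tag, since a site right against a folded domain can stay mostly uncut in cells. Make one line in the knock-in background and the second identical except for an uncleavable site. Sort for modest, matched expression, because excess substrate dilutes the fraction cut.

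In the transient test, compare no protease, the uncleavable site, strong TEV, and your actual knock-in with and without contact. Commit if nuclei stay dark without protease, strong TEV moves most of the signal, and contact at knock-in levels separates clearly from no contact on two different days. Judge the dim cells, which best resemble a stable line. Also check that signal persists for twelve hours after stimulation stops, since turnover and division erode the record.

Try a few cysts too, using a water or silicone objective and stacks every 20 to 30 minutes. Keep settings fixed and compare cells at similar depths.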